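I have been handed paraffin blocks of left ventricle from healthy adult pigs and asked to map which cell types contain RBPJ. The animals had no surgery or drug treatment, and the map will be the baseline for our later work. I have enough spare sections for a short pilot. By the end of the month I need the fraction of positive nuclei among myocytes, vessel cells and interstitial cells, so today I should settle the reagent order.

An RBPJ stain can report either the protein's presence or Notch activation, depending on the clone. Rat monoclonal T6709 appears to track activation, and it leaves unstressed adult mouse heart nearly blank although the protein is there. My pigs were healthy, so with that clone I could wrongly list whole cell types as lacking RBPJ. I cannot count on amplification to rescue it.

I will order a total-RBPJ antibody, Cell Signaling's rabbit monoclonal D10A4, after looking into its reactivity with pig. My pilot will use pH 9 heat retrieval, a 5% BSA block, primary at 1:300 overnight at 4°C, and secondaries for an hour at room temperature. Mouse anti-α-actinin, wheat germ agglutinin and DAPI will help me assign nuclei. I am looking for clear nuclear signal with faint cytoplasm.

The clone difference rests mainly on mouse heart, and other labs report mixed results, so I need my own check. I will run both antibodies on neighboring pig sections, alongside resting and injured mouse heart, before calling any cell type negative.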